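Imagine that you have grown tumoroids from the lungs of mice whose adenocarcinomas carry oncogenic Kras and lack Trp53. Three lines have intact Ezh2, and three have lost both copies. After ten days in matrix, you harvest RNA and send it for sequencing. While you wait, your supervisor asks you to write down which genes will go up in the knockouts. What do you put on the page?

Many of you chose Hox genes, which would be right for these cells grown flat. For tumoroids, as for the tumors themselves, predict Hox silence in both genotypes. Deletion strips H3K27me3 unevenly, and tumoroids hang on to it at Hox, Sox and Nkx promoters. Write down lung-lineage genes that do lose it, such as Foxp2.

When the data return, read absolute counts before fold changes, then compare the rising genes with a tumoroid H3K27me3 map. Always ask how the cells were grown before you borrow a prediction.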